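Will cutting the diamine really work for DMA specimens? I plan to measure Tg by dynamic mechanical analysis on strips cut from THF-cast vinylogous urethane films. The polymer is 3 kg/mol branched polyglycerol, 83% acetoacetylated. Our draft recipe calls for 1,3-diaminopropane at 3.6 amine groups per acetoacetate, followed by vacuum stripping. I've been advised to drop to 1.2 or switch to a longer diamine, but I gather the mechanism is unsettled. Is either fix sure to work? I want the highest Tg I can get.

Yes, both fixes work for these films. At 2.4 or more amine groups per acetoacetate, 1,3-diaminopropane lowers Tg, and the loss remains after stripping, even with nitrogen near one per acetoacetate. That is a change in the material, so measuring by DMA will not avoid it.

The diamine may attach at one end and cyclize instead of crosslinking. Alternatively, heating with the excess could cleave esters or leave acetoacetates unlinked. Neither fix depends on which explanation is right.

Ordinarily I would choose 2,2′-(ethylenedioxy)bis(ethylamine) or Jeffamine D230 at 1.2 amine groups per acetoacetate. Both give a Tg plateau, without the infrared bands at 1739 and 1238 cm⁻¹ that accompany the fall. However, expect them to sit roughly 50 to 70 °C below the 1,3-diaminopropane maximum as measured by DSC.

Since you want that maximum, keep your diamine and feed it at 1.2. Use 24 µL in 288 µL of THF for every 83 mg of polymer in 9.6 mL of THF. Cast, dry overnight, cure under vacuum at 85 °C for 1 hour, strip under vacuum at 150 °C for 15–60 minutes, and cut your strips.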